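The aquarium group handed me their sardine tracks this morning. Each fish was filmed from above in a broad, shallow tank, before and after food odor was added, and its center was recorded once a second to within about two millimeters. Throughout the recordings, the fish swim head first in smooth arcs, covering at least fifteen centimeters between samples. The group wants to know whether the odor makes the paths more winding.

Turning angle is the natural measure, though I should think about whether it means anything in these tracks. It goes wrong in animals such as dwelling worms, whose steps are barely larger than the position error. The heading then becomes mostly noise, and backing up adds apparent turns of nearly 180 degrees. For those data I would use a reversal flag together with speed and acceleration.

These sardines always move forward, and their shortest step is about seventy-five times the position error. That leaves an uncertainty of only a couple of degrees in each angle, with no reversals to mistake for steering. The angles describe real turns, so I can use them as they are.

I will calculate each heading with atan2(Δy, Δx), subtract successive headings, and wrap the differences into the range from −180 to 180 degrees. For each fish I will average the absolute angle before and after odor, then make a paired comparison across fish. I will also report turning per distance traveled, in case the odor changes swimming speed.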